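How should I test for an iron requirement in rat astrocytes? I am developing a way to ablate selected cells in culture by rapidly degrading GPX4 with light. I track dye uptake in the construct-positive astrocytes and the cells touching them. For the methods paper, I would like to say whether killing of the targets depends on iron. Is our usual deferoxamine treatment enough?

Use 100 µM 2,2′-bipyridyl for that claim, because it passes through membranes. Deferoxamine barely does, and after sudden GPX4 loss it can shield adjacent cells without rescuing your targets. Extra hours of incubation are unlikely to help.

Record which astrocytes are positive, add bipyridyl about half an hour before illumination, and maintain it throughout. Score targets apart from their neighbors against matched vehicle, and check toxicity in darkness. Target survival points to iron dependence. Results elsewhere are inconsistent, so run deferoxamine alongside to see whether the distinction holds in astrocytes.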